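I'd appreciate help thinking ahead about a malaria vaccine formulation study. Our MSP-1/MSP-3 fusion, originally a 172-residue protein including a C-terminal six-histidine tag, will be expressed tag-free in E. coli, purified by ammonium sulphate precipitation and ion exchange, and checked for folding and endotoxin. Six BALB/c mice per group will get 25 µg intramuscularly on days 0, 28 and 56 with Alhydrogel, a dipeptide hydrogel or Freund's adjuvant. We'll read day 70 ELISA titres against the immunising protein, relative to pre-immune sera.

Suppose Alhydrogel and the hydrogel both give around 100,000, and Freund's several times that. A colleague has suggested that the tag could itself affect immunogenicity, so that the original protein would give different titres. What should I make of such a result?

Alum formulation and direct-coating ELISA were developed around soluble proteins that adsorb to surfaces, retain their epitopes and supply T-cell help. A folded fusion of roughly 19 kDa fits that description, and neither method depends on a histidine tag. Poor coating or weak immunogenicity would have to be severe to undermine the comparison, and titres near 100,000 relative to pre-immune sera argue against both.

The tag could in principle add an epitope or alter folding, charge or adsorption to Alhydrogel. However, six histidines are usually weakly immunogenic, and they would have to attract about as much antibody as the rest of the protein, or substantially change its presentation, to shift titres by one twofold dilution. More decisively, every group receives the same tag-free protein, which also coats the plates. The tag therefore cannot contribute to these titres or the differences between them.

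The result would mean that the tag-free fusion is strongly immunogenic, that the hydrogel performs comparably to Alhydrogel within the resolution of six mice per group, and that Freund's is stronger, as expected. The tagged original would probably behave similarly, and a side-by-side comparison is needed only to claim equivalence between the two constructs.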